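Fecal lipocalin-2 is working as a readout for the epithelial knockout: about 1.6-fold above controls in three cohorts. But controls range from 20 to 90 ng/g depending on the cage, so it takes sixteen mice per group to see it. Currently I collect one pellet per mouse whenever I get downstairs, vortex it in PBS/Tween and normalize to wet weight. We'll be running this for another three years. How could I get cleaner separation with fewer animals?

Your biggest gain should come from removing the cage effect, which is probably microbiota and is larger than your phenotype. House knockouts with same-sex control littermates, ideally two of each per cage, and analyze log lipocalin-2 with cage as a blocking factor. If your existing cohorts shared cages, reanalyze them first to see how many mice that saves.

For a three-year project, I'd also standardize the flora. Screen high and low cages for Helicobacter and Tritrichomonas, breed from dams with low baselines, and mix bedding between the resulting cages. If the spread persists, consider rederiving onto one defined community. Pilot that first, since your phenotype may need the organisms you remove.

Next, cut the sampling noise. Collect two or three pellets in the same morning hour on three days, freeze promptly, and average per mouse. Homogenize at 100 mg/mL, spin at about 12,000 g for ten minutes in the cold, and run duplicates with an aliquoted reference pool on every plate. Use dry weight if stool consistency varies. Assaying the days separately once will show how much repeat sampling helps.

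If you still need too many mice, try about 1% DSS for three to five days and compare the area under the curve. That may widen the gap considerably, but it measures susceptibility to injury, so use it only if that fits your question.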